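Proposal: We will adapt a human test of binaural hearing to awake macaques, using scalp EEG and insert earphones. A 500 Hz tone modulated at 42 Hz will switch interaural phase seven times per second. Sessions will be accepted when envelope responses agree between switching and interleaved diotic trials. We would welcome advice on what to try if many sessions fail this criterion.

Review: Your criterion assumes that a peak has only one contributor. When two things have the same value on the only scale consulted, the unexpected one goes unnoticed. Plant engineers can mistake the pigment gomphrenin I for its isomer betanin, for example, until they compare chromatographic retention as well as mass.

Your unnoticed contributor would be the switching response, whose sixth harmonic is 42 Hz. It could create a mismatch that costs you good sessions.

In people, such harmonics may be why the envelope response near 40 Hz measures larger with periodic switching, when isolated phase changes would predict suppression. The size and direction could differ in macaques. Before replacing electrodes, look at 35 and 49 Hz for switching peaks roughly as large as the mismatch. If you find them, accept sessions on nonharmonic noise and artifact rejection rates. Then pilot modulation at 84 Hz, where the harmonics should be weaker, and adopt that envelope response as your check if it is clear and switching adds little at 77 and 91 Hz.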